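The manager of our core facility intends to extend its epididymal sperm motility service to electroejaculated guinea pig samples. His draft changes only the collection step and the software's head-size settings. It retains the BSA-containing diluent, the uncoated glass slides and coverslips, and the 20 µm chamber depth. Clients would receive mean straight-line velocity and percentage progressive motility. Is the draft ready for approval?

The draft needs a surface check. A diluent that keeps epididymal sperm off glass can fail with ejaculated ones: in mice, the majority of fresh sperm retrieved from the uterus adhere by their heads with BSA present. Whether that carries over to guinea pigs and electroejaculation is something the manager should look at directly. Adherent cells thrash without advancing, so counting them would understate both reported measures, and rejecting them would describe only part of a client's sample.

He should prepare slides and coverslips with 0.5% (w/v) agarose in purified water, dried overnight, as a promising alternative. One fresh electroejaculate in the facility's diluent should then be shared between coated and uncoated chambers, each 20 µm deep. On both, he should score about 200 motile sperm for head attachment and confirm that agarose preserves the strength of the beat. Samples that clients compare must share a surface and depth, and reports should list the fraction attached.

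Approve the service once the draft specifies a surface on which he has seen few fresh ejaculated cells adhere.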